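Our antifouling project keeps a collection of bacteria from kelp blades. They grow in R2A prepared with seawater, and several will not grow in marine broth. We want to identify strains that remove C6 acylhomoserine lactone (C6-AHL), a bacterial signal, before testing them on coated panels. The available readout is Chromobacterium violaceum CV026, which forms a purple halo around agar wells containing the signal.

Most people would first add AHL directly to the cultures. However, sterile seawater R2A or casamino acids medium can erase the halo, making every strain look active. Use R2A only for growth.

1. Confirm that AHL incubated in cell-free phosphate-buffered saline (PBS) gives a strong halo, so that its loss will mean something.
2. Grow strains until turbid in R2A, since it supports them.
3. Spin 0.5 mL at 7,000 × g for 5 minutes, drain completely, and wash with PBS to limit medium carryover.
4. Resuspend in 0.5 mL of PBS with 10 μM C6-AHL. This is the essential change, because the signal never sits in R2A.
5. Shake overnight at 30°C, including cell-free PBS with and without AHL for comparison.
6. Check for a pH below 7.5, because alkali inactivates the signal.
7. Load equal supernatant volumes on CV026 and read after 24 hours at 30°C. Accept diminished halos only beside a purple incubated AHL control.

Verify candidates by mass spectrometry. Negatives remain inconclusive, because washing removes enzymes already secreted.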